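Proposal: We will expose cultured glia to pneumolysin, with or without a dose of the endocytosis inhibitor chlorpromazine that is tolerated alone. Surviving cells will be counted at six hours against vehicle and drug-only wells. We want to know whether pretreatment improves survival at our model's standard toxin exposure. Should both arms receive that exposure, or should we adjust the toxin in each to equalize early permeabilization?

Review: Two agents meet at one membrane here, so the inhibitor may aggravate the injury. That misleads when a failure to inhibit is taken as evidence about a pathway. At higher pneumolysin doses, chlorpromazine adds cytotoxicity and stops blocking uptake, which invites a false claim that the route is uninvolved.

You, however, are asking only whether more cells survive a specified exposure. Sensitization may well occur, but whether the drug does nothing or makes matters worse, the answer is correctly that it doesn't protect. Equalizing permeabilization would remove part of the effect you want to count.

Give both arms the standard exposure, compare survival within each preparation, and report the drug's net effect at that dose. No lower-dose series is needed for that conclusion.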